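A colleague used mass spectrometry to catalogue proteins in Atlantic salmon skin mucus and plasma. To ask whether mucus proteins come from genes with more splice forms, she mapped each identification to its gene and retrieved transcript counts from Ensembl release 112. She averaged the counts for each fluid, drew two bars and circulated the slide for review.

The counts come from Ensembl's release 112 salmon annotation, where no gene has been found with over ten transcripts. A technical limit is suspected, and proteomics inherits it just as RNA-seq would. Averaging tens as exact values could flatten the contrast between fluids.

She should verify the cutoff in the complete annotation, then read ten as "ten or more". The slide should show each fluid's percentage of genes at ten separately, with those genes removed from both bars. Its caption must explain that the bars now cover only genes with nine or fewer transcripts.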